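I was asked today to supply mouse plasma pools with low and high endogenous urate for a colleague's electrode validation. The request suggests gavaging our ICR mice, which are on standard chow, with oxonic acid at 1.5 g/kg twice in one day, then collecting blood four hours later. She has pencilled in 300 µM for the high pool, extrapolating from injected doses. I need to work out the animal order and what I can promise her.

I cannot promise 300 µM. That extrapolation assumes gavage behaves like injection, whereas this schedule seems to spare enough uricase that I could end up with two nearly identical pools.

Putting 1.5 g/kg inosine into each dose should get me roughly 120 µM. Dividing by 5.95 gives about 20 µg/mL, well short of her target. I will ask whether spiked plasma would do for the top of her range.

Could I skip inosine? Possibly, since Kunming mice can respond to seven daily oral doses of potassium oxonate at 250 mg/kg. However, I would have to watch for kidney injury, and I do not know the height or timing of that rise.

These expectations rest on little evidence, and other labs' experience is uneven, so I will order only pilot animals now. I will compare saline, each compound and the mixture at about one, two, four and eight hours. Reference aliquots will go directly into ice-cold 5% perchloric acid for measurement within a day. Then I can choose the collection time and quote her a concentration I have measured.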